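Antibody depletion is meant to reveal whether T cells help mice survive infection. I read that removing either the CD4 or the CD8 subset can lower survival, while removing both leaves it near normal. Nobody knows why, though possibly the remaining subset does damage unchecked. So partial removal needn't predict complete removal.

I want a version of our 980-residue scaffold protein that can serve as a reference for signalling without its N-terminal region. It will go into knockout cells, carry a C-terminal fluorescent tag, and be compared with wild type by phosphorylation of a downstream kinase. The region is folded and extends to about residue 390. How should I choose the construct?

It would be easy to take any well-expressed, inactive truncation as representing the region's absence. But a partly dismantled system has leftovers with effects of their own. A cut at 150 would be my single depletion, with 240 residues left to cause trouble. The mice supply only a pattern, not a mechanism, but I could end up crediting the region with signalling that the remainder can manage alone.

Longer truncations sometimes work where shorter ones are dead, so no number of failed partial cuts would validate my reference. I'll remove the entire region, trying endpoints at 395, 410 and 425, and check abundance and partner binding. I'll measure each against wild type and untransfected knockout cells. If activity survives in independent isolates, that is my true baseline, and I'll record the region as dispensable for that much signalling.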